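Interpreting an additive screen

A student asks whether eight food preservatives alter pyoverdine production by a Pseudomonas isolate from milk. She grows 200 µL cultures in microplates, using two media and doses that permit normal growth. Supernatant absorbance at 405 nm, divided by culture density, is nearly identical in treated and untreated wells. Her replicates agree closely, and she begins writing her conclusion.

These data support only the statement that no effect was detected in microplate cultures. Pyoverdine production depends partly on oxygenation, and if wells already restrict the controls, even strong inhibition may go unseen. Changing the medium leaves that possibility untested.

A broader claim requires Erlenmeyer flasks filled to one-tenth of their volume and shaken at about 180 rpm. Retest every preservative in one of the original media, at the highest screened dose allowing normal growth. Run parallel plates with the same inoculum, medium, solvent and temperature. Each format needs its own solvent controls and at least three biological replicates.

Sample at comparable growth phases, correct supernatant absorbance with compound-only blanks, and divide by density. Calculate the treated-to-control ratio, R, and its confidence interval within each format. Percent reduction is 100 × (1 − R).

If both intervals exclude a meaningful change, report no substantial effect under those conditions. If the formats disagree, report both and obtain dose responses in the responsive one. The evidence for missed effects rests on one strain, so their frequency is unknown.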